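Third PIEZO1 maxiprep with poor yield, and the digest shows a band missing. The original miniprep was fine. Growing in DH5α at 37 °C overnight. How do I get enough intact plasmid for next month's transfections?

The plasmid is most likely rearranging during growth. PIEZO1 constructs are often unstable in E. coli, and cells carrying deletions take over a large culture. I'd switch to NEB Stable or Stbl3 at 30 °C and leave those three maxipreps out of your experiments.

1. Go back to the original miniprep, and confirm it by whole-plasmid sequencing. Digest it beside a failed maxiprep to check that the missing band isn't just an enzyme problem.

2. Transform 1 to 10 ng, then recover and plate at 30 °C, allowing 24 to 36 hours. Pick six to eight colonies, favouring small ones, since the large ones are more likely to carry deletions.

3. Grow starters at 30 °C, and screen minipreps with a digest that cuts within the insert. If the vector is ampicillin resistant, use 100 µg/ml carbenicillin, which holds selection better. Freeze glycerol stocks of the good clones now.

4. Dilute a fresh, verified starter about 1:500 into 250 to 500 ml of LB, in a flask four to five times that volume. Grow at 30 °C and harvest in late log or early stationary phase, usually after 18 to 24 hours. Growing two clones separately is cheap insurance.

5. Miniprep and digest a few millilitres of each final culture while the pellets wait in the freezer, so you only maxiprep good ones. Use an endotoxin-free kit without overloading it, and include any recommended nuclease wash for Stbl3, which is endA positive.

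6. Sequence the final prep, because a digest misses small deletions and point mutations, and store it in aliquots.

If the large cultures still rearrange, pool verified midipreps or transfection-grade minipreps, or try 25 °C or a copy-reducing strain such as CopyCutter. At 1 µg per 35 mm dish, 100 µg covers a hundred transfections, so you may not need a maxiprep at all. Allow about a week, which leaves time for a second attempt.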